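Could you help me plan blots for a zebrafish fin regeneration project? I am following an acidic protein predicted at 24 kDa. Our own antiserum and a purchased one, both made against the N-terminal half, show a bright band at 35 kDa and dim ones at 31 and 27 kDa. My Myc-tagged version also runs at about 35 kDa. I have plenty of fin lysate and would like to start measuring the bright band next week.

Test all three bands first. Your antisera cover the same region and may recognize the same abundant stranger, while the tag may have slowed your standard into line with it. Your protein could be a dim band below.

Obtain a C-terminal antibody, and express the untagged protein alongside tagged and empty-vector controls. Then probe equal loads of normal and verified knockout or knockdown fin with every antibody. Measure whichever band drops with all of them and travels with the untagged product, however dim it is. Until then, report only apparent sizes.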